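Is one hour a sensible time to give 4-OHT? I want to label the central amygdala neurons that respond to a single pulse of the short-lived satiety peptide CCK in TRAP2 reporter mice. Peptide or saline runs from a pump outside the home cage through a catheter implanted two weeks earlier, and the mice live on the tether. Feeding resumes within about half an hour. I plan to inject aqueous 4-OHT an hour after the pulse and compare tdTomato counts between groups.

Yes, go ahead with one hour.

The time to worry is when delivering a stimulus excites the region you are studying. Formalin injection is a good example. Restraint and the needle activate central amygdala cells, their CreER lingers, and early 4-OHT marks them permanently along with the pain-responsive cells. Because formalin keeps driving the amygdala for hours, you can wait about five hours for the handling response to fade and still have something to label.

Your pulse arrives through a line that is already in place. Nobody picks up or punctures the mouse to deliver it, so there is no such response to wait out. CCK also acts briefly, and a long delay would lose the cells you want.

Accustom the mice to handling, run the pump, and give both groups 4-OHT an hour later. That injection can add some background, so perform it identically in every animal. Then count matched sections and compare peptide with saline, using one value per mouse for each subdivision.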